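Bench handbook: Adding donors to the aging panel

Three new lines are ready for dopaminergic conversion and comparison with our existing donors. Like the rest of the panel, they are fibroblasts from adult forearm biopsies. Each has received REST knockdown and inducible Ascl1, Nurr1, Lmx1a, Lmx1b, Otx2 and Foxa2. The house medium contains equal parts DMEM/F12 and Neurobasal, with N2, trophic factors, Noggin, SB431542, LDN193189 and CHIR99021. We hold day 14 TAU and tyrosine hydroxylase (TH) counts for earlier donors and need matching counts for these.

TH yield depends on how well the medium suits the starting cell. Human glial progenitors do much better in B27/Neurobasal without CHIR99021, SMAD inhibitors or valproate. This panel consists of adult fibroblasts, which benefit from the house additives, so follow the normal procedure.

1. Begin doxycycline at the usual dose and maintain it, so that the conversion factors stay on.
2. Switch to house medium on the established schedule. Its N2 base suits fibroblasts, and valproate is not needed.
3. Keep CHIR99021 and all three SMAD inhibitors. This has the greatest effect on success, since fibroblasts produce far fewer neurons without the cocktail and become TH-positive less often without CHIR99021.
4. Convert an earlier donor alongside the new ones, and repeat in independent batches, so that batch variation is not mistaken for a donor difference.
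5. Fix on day 14 and record TH-positive cells both per well and per TAU-positive neuron, which separates yield from subtype purity.
6. Report the cells as TH-positive neurons, because staining alone does not establish dopamine release.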